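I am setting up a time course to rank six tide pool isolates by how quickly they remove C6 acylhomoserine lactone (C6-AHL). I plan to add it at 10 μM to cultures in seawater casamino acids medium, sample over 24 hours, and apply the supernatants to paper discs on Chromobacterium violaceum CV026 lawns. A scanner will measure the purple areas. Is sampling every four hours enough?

Shrinking purple areas reflect the medium's effects as well as the cells' activity. Seawater casamino acids medium alone can eliminate the response within 24 hours, so even inactive isolates could appear to remove AHL, however often you sample.

Grow the isolates as planned, then pellet, wash and resuspend them at matched densities in phosphate-buffered saline with 10 μM C6-AHL. Shake at 30°C, starting with four-hour sampling. Compare each sample with AHL incubated equally long in cell-free buffer, and use only time points where that control gives strong purple.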